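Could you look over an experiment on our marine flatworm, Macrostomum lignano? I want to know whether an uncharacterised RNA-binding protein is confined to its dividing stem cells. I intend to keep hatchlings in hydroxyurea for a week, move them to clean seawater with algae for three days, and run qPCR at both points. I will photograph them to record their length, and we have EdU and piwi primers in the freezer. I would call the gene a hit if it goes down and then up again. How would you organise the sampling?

A stem-cell transcript in whole-animal RNA reflects how many cells express it and how strongly they do so. Hydroxyurea blocks DNA synthesis, but removing it does not guarantee that those cells divide again. In juvenile liver fluke, a week at 25 mM can leave EdU-positive nuclei scarce three days after washout, even though growth resumes. That evidence is limited and cannot predict your species, so establish recovery before requiring the rise.

1. Pilot several doses, exposure lengths and washout periods, replacing the drug daily.
2. Give treated and age-matched untreated hatchlings identical final EdU pulses at the end of treatment and of washout. Body length cannot substitute for these counts.
3. Choose the mildest regimen that suppresses labelling, and check whether labelling returns.
4. Measure your candidate alongside piwi, dividing each by its age-matched control.

If proliferation returns, expect your transcript to return too. If EdU and piwi stay low, a true stem-cell transcript should also stay low, and your current rule would wrongly reject it. Confirm any hit by in situ co-localisation.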